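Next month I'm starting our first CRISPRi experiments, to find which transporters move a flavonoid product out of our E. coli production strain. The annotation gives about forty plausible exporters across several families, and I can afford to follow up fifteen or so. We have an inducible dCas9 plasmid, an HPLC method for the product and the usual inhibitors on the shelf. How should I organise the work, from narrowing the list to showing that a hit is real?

I'd screen all forty with two guides each in deep-well plates, since guides are cheap. If that's too much, rank by induction during production and homology, keeping several families and including acrB and tolC. Don't exclude families using inhibitors, which also disturb production.

Target the non-template strand near each gene's start, include non-targeting controls, and induce several generations before production, gently because excess dCas9 is toxic. Measure pellet and supernatant in triplicate at two early times, ranking by their ratio and checking growth and total titre. Pilot the extraction first, as precipitated flavonoid masquerades as cellular product.

Confirm hits by RT-qPCR, clean deletion and complementation, since CRISPRi also silences downstream genes, then test whether modest overexpression increases export. If little emerges, rescreen in an acrB deletion to expose redundant pumps.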